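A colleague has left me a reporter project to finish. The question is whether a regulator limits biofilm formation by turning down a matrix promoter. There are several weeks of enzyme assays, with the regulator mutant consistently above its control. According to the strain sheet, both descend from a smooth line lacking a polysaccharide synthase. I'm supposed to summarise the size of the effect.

The missing synthase stands out, because neither strain can build the matrix I'm meant to explain. If its loss interacts with the regulator mutation, the matched control won't cancel it, and an apparent doubling could be almost nothing in normal cells. How often this happens is unknown. So I need wild-type and mutant reporters with the synthase intact, grown under the biofilm conditions and thoroughly dispersed for assay. Mutant divided by wild type in that pair is my answer. The smooth pair, grown in parallel, only tests whether the effect depends on background.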